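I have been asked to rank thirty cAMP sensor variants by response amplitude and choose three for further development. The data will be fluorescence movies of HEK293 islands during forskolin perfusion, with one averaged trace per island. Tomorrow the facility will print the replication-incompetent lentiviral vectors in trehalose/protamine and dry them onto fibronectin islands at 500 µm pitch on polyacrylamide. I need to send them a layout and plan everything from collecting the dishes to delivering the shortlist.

My ranking will only mean something if each trace belongs to one variant. Cells expressing a weak neighbour would dilute an excellent sensor's response, and cells expressing a strong one would flatter a poor sensor. That makes seeding the step to get right.

My instinct is to wash off spare vector and later wash off spare cells. Here, though, either wash can add cross-contamination. The dried vector seems to stay mostly on the surface and transduce whatever lands there, while flowing liquid may push it, or barely attached cells carrying it, onto nearby islands. I will omit both washes. The gel will confine growth without my help.

For the layout, I will request duplicates, scattered vector-free islands, and controls of distinguishable colour side by side.

I will collect the dishes on ice and seed that day, since freezing costs substantial transduction. The cells go gently onto the unrinsed print in complete medium at about 40% confluence. After 30 motionless minutes at room temperature, I will ease the dishes into the incubator at 37 °C and 5% CO₂, still in their seeding medium. I will book the microscope for two to three days later, ahead of the fragile mounds of day four. Perfusion is fine by then.

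Before ranking, I will calculate fluorescent cells over total cells on the vector-free islands. If that is high, I will look at my liquid handling and at overgrowth. Support for skipping washes is only qualitative, and the explanation is untested, but a wash would have to beat unrinsed dishes from the same printing before I used it.

Finally, I will check that cells within each island respond together and down-weight pixels with discordant time courses, since a few cells relocate regardless. Then I can average, calculate fluorescence change over baseline, and choose the three strongest variants whose duplicates agree.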